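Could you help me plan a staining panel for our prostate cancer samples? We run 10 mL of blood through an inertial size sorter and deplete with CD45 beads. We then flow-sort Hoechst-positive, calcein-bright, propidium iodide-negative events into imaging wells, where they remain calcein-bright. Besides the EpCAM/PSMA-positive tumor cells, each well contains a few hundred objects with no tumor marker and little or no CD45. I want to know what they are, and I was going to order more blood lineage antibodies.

Your antibody plan suits these samples. Size sorting followed by leukocyte depletion can leave a background led by bare nuclei, which surface antibodies miss and which call for a concanavalin A stain. However, your objects retain calcein and exclude propidium iodide. That requires cytoplasm inside an intact plasma membrane, so you are looking at whole cells and can type them in the ordinary way.

1. Keep Hoechst and the tumor markers. Add CD16 to the CD45 channel to help catch neutrophils with dim CD45, and add glycophorin A and CD41. Choose fluorophores that separate well from calcein, which can be very bright.

2. Titrate the antibodies and set thresholds with single-stain and fluorescence-minus-one controls. Check that the depletion antibody does not block your CD45 staining clone.

3. Block Fc receptors, stain the live cells, wash gently and image promptly, including brightfield.

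4. Set aside tumor-marker-positive cells. Among the rest, call CD45/CD16-positive cells leukocytes and glycophorin A-positive cells erythroblasts. Call a megakaryocyte only when CD41 outlines the membrane continuously and the morphology agrees. Specks of CD41 are adherent platelets and should not decide the identity.

5. Require each assigned cell to be below threshold for the other lineages. Keep conflicting and wholly negative cells in an unclassified group. It may contain tumor cells that have lost your markers, although negative staining alone cannot establish that.

6. Divide each count by the 10 mL input to give recovered cells per milliliter. Also divide it by the total number of nucleated, tumor-marker-negative cells. State that both figures describe the viable sorted fraction.

7. Take healthy donor blood through the same workflow to learn which populations appear without cancer.

If many cells remain unassigned, check antibody performance and thresholds first, then consider markers for rarer populations such as progenitors or endothelial cells.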